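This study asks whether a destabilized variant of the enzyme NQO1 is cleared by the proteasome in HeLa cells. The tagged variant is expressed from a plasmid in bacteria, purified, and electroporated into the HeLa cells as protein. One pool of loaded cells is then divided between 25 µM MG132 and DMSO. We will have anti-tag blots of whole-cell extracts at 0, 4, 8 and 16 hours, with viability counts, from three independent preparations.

We will compare the bands directly. Long, strong MG132 treatment can mislead when cells make the protein from a transgene, because its mRNA may fall despite a constitutive promoter. Here the cells receive finished protein, so there is no transcript to lose and no need to measure one.

Each band will be normalized to loading and to time zero, and the rates of loss will be compared across preparations. Slower loss with MG132 in viable cells will be read as support for proteasomal degradation, with epoxomicin used to confirm specificity.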